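Sequencing a gland's RNA is meant to tell us which secreted peptides it makes most. But in some genes, for reasons unknown, most reads fall in a long tail that encodes no peptide. Count the whole transcript, and a scarce product looks abundant.

Calipers are meant to size a tumor in a mouse's cheek. They also grip the surrounding muscle, and can report a respectable volume where there is hardly any tumor. The mechanisms differ, but each measurement takes in more than its name admits.

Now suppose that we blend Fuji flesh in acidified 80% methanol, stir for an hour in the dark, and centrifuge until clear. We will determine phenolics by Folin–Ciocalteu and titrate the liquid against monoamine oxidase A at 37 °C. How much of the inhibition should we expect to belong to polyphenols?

The enzyme, like the calipers, responds to whatever is there. Polyphenols are our coding region, or our tumor. Our tail, or muscle, is thaumatin-like protein, which stays in the clear liquid, and whose isolated fraction inhibits this enzyme. No analogy could tell you that; it is known from apple itself, though only from one cultivar. So answering "all of it" probably gives polyphenols too much.

Nor can we reliably calculate their share, since the effects may not add. Run a reducing 15% gel, stain with Coomassie, and look near 33 kDa. Then separate protein from polyphenols by non-denaturing gel filtration, confirm that the polyphenol pools lack the band, and assay both beside the crude extract to see what removing protein does.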